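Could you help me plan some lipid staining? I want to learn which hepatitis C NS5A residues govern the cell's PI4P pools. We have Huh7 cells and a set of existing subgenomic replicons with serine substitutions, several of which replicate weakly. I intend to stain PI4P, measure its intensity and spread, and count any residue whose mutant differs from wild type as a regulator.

That rule could credit a residue with something that other weak mutants do too. In Huh7 cells replicating one hepatitis C isolate, PI4P staining drops with both S225A and the similarly impaired P315A, yet only S225A draws it around the nucleus.

1. Above all, stain each candidate beside wild type and ideally two mutants from other regions whose known RNA replication defects are as severe as its own.
2. Verify at the staining time that replication and NS5A levels match between candidate and controls.
3. Code the slides and sample NS5A-positive cells randomly. Score PI4P amount and position as separate outcomes, comparing position among cells with similar viral staining.
4. Repeat independently. Findings vary among laboratories, so include S225A and P315A to see how they behave in your hands, and confirm any plasmid result in replicons.

Where a control shows the same change, leave the residue unassigned while you try another control and a plasmid comparison with wild type. Shortlist only the residues whose PI4P changes are absent from their matched controls.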